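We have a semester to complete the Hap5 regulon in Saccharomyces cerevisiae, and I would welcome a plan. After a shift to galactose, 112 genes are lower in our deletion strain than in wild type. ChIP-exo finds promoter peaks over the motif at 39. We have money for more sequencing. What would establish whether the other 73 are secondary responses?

Treat any with a promoter motif as candidate direct targets. Expect ChIP to overlook around a third of Hap sites, especially from 200 bp upstream to 100 bp downstream of transcription starts. Check other strong ChIP datasets first, keeping even twice-negative candidates. Genes lacking both motif and peak are likely indirect.

Then use UV footprinting, which bypasses crosslinking and antibodies:

1. Collect deep, replicated pyrimidine dimer maps (CPD-seq) from irradiated cells and irradiated naked DNA, normalizing by total dipyrimidine reads.
2. At each position around every motif, on both strands, calculate cell − naked and log2[max(cell, 10)/max(naked, 10)].
3. Use known sites as positives and several thousand motifs at least 100 bp inside coding regions as negatives. Select positions by information gain, including increased and decreased damage.
4. Train a random forest, judge cross-validation by misses and false positives, and score all motifs.
5. Confirm that footprints disappear in your deletion strain, withheld from training.

Weak footprints can escape detection, and occupancy does not prove regulation, so mutate the motifs behind your key conclusions.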